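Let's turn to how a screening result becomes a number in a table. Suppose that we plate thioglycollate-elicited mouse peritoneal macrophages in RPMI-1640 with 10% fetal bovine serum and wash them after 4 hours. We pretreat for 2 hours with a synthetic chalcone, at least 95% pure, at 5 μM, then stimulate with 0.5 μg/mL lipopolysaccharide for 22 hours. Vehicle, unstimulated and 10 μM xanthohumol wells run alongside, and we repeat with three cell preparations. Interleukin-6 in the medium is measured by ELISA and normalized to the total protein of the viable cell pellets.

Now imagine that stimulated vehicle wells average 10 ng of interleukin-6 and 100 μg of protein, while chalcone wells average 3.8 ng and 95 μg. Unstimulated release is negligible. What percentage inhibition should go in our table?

Your vehicle wells give 10 ng per 100 µg, or 100 pg of interleukin-6 per µg of protein. The chalcone wells give 3.8 ng per 95 µg, or 40 pg per µg. Before trusting that ratio, I'd consider what else the materials could do to either measurement.

A chalcone is an electrophile and can be toxic, so less cytokine could simply mean fewer working cells. That would require losing more than half of them, whereas pellet protein is down only 5%, which the normalization already covers. Serum left on the pellets could disguise cell loss by adding protein, but it would have to make up much of the reading, which is unlikely with ordinary PBS rinsing.

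The compound is also coloured and could react with proteins, so it might interfere with the ELISA. At 5 µM in 10% serum, though, it meets a large excess of albumin, is diluted for the assay and is washed away before colour development. Interference large enough to mimic this drop is unlikely. Binding to serum or plastic may lower the free concentration, but that affects potency comparisons, not the inhibition measured at this nominal dose.

With negligible unstimulated release, there is no baseline to subtract, so inhibition is 100 × (1 − 40/100). Enter 60% inhibition at 5 µM, noting that it is normalized to cell protein. The 62% obtained from raw interleukin-6 omits that correction.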